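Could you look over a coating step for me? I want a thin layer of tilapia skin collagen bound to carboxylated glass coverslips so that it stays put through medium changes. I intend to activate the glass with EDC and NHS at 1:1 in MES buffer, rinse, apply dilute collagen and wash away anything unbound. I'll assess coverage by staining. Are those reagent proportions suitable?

Most people would reach for equimolar EDC and NHS, and here that is a sound choice. Cutting NHS:EDC to 0.1 matters when acidic tilapia collagen is being set into bulk gels of graded stiffness, where ratios of 0.5 and 1 restrict the range and make dosing less predictable. You are attaching a thin layer to glass, so you have no gel modulus to tune. Make the reagents fresh, activate for about 15 minutes, rinse and add the collagen promptly, then wash and stain after coupling. Go ahead at 1:1.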